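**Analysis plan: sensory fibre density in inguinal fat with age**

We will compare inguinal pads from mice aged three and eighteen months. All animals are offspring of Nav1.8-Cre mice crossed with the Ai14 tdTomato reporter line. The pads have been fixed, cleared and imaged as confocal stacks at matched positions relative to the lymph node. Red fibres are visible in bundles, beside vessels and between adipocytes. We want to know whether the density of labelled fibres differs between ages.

We will quantify the existing tdTomato signal directly. Labelling in this depot becomes a particular concern when a reporter is delivered by systemic AAV9 under hSyn1, which can leave tyrosine hydroxylase-positive and CGRP-positive axons undetected. Experience with that vector is mixed, and anyone using it should check coverage by immunostaining and consider EF1α. Our mice inherit their reporter, so neither viral delivery nor the hSyn1 fragment is involved. No change of labelling strategy is needed.

1. We will code the files so that the analyst cannot see each animal's age.
2. We will set the detection threshold using Cre-negative tissue of each age, because autofluorescence can increase in older animals.
3. We will trace the fibres and divide their length by the imaged volume, recording adipocyte size because larger cells can dilute fibre density.
4. We will average the fields within each mouse and report the difference between ages with a confidence interval, treating the mouse as the experimental unit.

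Conclusions will refer to fibres of the Nav1.8 lineage.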